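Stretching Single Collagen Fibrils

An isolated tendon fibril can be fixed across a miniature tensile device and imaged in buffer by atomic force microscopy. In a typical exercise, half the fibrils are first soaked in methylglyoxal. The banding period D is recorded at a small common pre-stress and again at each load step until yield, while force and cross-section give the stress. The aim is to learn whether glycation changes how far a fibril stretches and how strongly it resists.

First compare the groups' starting periods, D₀. Heavy methylglyoxal treatment can remove 1–2 nm, which rivals a native fibril's entire extension to yield. Strain, (D − D₀)/D₀, then rises even if both groups finish at the same period.

If D₀ differs appreciably, plot stress against absolute D, compare D at yield, and take stiffness as the maximum smoothed slope in MPa/nm. Keep percentage strain secondary. Otherwise, ordinary strain serves. The size quoted rests on limited, high-dose tendon evidence, so measure the shift in your isolated fibrils.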